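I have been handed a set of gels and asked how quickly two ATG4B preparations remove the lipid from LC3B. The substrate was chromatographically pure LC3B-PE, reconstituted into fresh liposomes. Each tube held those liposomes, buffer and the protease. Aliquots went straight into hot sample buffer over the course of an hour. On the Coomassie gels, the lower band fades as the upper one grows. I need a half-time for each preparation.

Can I take the lower band to mean lipidated protein? I would hesitate in a conjugation reaction. There, ATG7 uses ATP to make AMPylated LC3B, which is soluble but can run at the LC3B-II position. I would have to pellet the liposomes, compare equal proportions of pellet and supernatant, and include a tube without ATG3.

These tubes, though, started with pure LC3B-PE and received no ATG7 or ATP. No intermediate came in with the substrate, and nothing can AMPylate the LC3B that the protease releases. A spin would have nothing to correct, so the gels I have will do.

I'll box both bands in every lane, subtract local background and check that the signals are in the linear range. The fraction still lipidated is lower / (lower + upper). I'll plot that against time and find where it reaches half its starting value, using an exponential fit if the curve supports one. Then I'll compare the half-times at matched protease concentrations.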